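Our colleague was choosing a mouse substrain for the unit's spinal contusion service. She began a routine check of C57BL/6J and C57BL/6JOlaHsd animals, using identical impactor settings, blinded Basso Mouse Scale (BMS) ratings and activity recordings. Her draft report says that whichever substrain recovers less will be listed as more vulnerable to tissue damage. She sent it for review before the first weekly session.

That label could mistake weak drive for tissue loss. C57BL/6JOlaHsd mice carry a deletion that includes Snca. Contused Snca knockouts can score approximately two points under controls despite keeping more axons and being normally active, probably because injury increases dependence on descending dopamine.

I recommend adding a dopaminergic challenge to her otherwise drug-free schedule. After scoring both substrains on days 7 and 14, she should inject the D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally. The same blinded raters should reassess at 15 minutes. She should then compare within-mouse changes across substrains, alongside randomized vehicle groups and 10-minute movement recordings with and without drug.

Temporary improvement limited to the deletion carriers, without general stimulation, would suggest that their stepping circuits remain available. Evidence is scant even in engineered knockouts, and these substrains differ at other genes, so she should pilot 0.1 to 2 mg/kg and avoid attributing everything to Snca. Any claim about vulnerability needs axon and neuron counts around the lesion.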